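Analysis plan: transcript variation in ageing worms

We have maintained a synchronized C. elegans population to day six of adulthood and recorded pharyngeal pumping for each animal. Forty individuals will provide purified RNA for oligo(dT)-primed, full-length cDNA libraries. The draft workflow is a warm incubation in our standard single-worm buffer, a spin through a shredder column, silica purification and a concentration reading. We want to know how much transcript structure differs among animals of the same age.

The warm incubation comes before anything has reliably inactivated the worm's nucleases. Digestion in detergent and proteinase K can substantially degrade RNA, probably during slow lysis, and neither the shredder nor the silica column reverses that damage. Yield stays about the same, so the concentration reading would give no warning. We will therefore bead-mill intact worms, which recovers a similar amount of essentially intact RNA. No softening digestion will precede milling.

1. We will first run steps 2–5 on triplicate pools of about 30 age-matched worms, because the buffer, bead and settings are provisional. We will measure yield by fluorometry and integrity by capillary electrophoresis, requiring sharp ribosomal peaks and an RNA Quality Number of 8 or higher. Carcasses or low yield will prompt longer milling or smaller beads. Poor integrity will prompt faster handling and less warming.
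2. Each mill-compatible tube will receive a 5 mm RNase-free steel bead and 350 µL of RLT with 1% beta-mercaptoethanol. We will add one washed worm in minimal liquid and confirm its transfer.
3. Tubes will go straight into the TissueLyser for 2 minutes at 20–30 Hz at room temperature, followed by a second run with the rack reversed.
4. After 3 minutes of centrifugation at full speed, we will collect the supernatant, storing it at −80°C if necessary.
5. We will add one volume of 70% ethanol, purify on RNeasy columns and elute in the smallest permitted volume.
6. A control pool will accompany the individuals. Before comparing animals, we will examine every library for shortened cDNA and 3′-biased gene-body coverage, either of which could pass for biological variation.

We will tell the facility that single worms provide too little RNA for dependable routine quality checks. Support for integrity is limited to pooled material, and individual libraries may fall slightly below bulk quality.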